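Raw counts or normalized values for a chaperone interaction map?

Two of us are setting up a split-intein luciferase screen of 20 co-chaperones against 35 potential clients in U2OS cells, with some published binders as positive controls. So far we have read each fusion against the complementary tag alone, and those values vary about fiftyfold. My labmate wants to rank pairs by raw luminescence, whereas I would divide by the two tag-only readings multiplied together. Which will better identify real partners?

Accepted answer: They may do about equally well, with opposite biases. Raw luminescence flatters abundant proteins. Division flatters scarce ones whenever nonspecific signal grows less than proportionally with the tag-only product. You can measure how much correction is actually needed.

Set aside wells for dozens of implausible pairs and run them together with the candidates, positives and tag-only controls. Co-chaperones share many partners, so recruit unrelated proteins as well as reshuffling your own. Make sure these negatives cover dim, middling and bright combinations.

Plot their log pair signal against their log tag-only product, and fit a straight line. Leave candidates out, because true binders would pull it upward. With intercept α and slope β in base-ten logs, a pair's expected background is 10^α × product^β. Rank by log10(observed/expected).

The negatives' scores should form a flat, narrow band with no bend. Flag any candidate beyond the range they cover. Support for this approach comes from a limited setting, so settle your argument by comparing ROC areas for all three rankings on your controls. Real partners can still score low, and switching tag orientation may recover some.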